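A touch researcher would naturally assume that a genetic label for Merkel cells, the pressure sensors of mouse skin, finds them in the mouth too. There it can label mostly other cells, whose own pressure responses make the mistake convincing.

Marine ecologists face something similar. A DNA test for one genus of algae also picks up another in Arctic water, giving a plausible signal that pads the species list. In both fields, a change of surroundings costs a marker its exclusivity.

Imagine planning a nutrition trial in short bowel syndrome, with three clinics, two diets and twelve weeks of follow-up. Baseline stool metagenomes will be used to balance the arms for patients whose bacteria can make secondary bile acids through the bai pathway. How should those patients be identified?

Again, a signature must pick out one population in atypical company, where others may share it. Here the genes baiA, baiB, baiCD, baiF and baiH can all register when the products are almost absent, probably because other bacteria carry similar enzymes. Trusting their agreement would file nonproducers as producers and undermine the balancing.

Limited evidence favours sorting patients by baiE. Treat baiG and baiI as corroboration, without excluding anyone for lacking them. Because a narrow search misses real carriers, include uncultured Oscillospiraceae, Dorea and Eubacterium references alongside Clostridium scindens. Merely relaxing the match threshold can collect baiE-like genes unconnected to a complete pathway. Before randomising, check a subset of calls against fecal bile acids.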